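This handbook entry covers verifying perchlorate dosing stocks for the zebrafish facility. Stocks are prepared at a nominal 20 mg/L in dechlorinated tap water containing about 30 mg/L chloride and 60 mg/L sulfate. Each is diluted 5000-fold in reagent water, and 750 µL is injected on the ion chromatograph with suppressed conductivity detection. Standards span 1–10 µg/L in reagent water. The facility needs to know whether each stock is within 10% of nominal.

Large injections lose trace perchlorate signal when abundant anions tail beneath its peak. In undiluted tap water, 1 µg/L can read 30–50% low, and bigger injections or lower levels fare worse. Findings differ among laboratories, so check undiluted samples with a low spike.

1. Confirm the dilution. It leaves chloride and sulfate near 0.01 mg/L, far too little to interfere.
2. Use the reagent-water curve without cleanup or correction, because sample and standards now match.
3. Multiply by 5000 to obtain the stock concentration, and accept 18–22 mg/L.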